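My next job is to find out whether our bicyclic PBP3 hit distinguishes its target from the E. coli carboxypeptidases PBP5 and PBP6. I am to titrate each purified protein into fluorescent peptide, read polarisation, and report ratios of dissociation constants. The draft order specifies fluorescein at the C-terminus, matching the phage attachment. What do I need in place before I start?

Every ratio depends on the PBP3 value, so I need to trust that first. Copying the phage attachment feels safe, but fluorescein there can turn a low nanomolar binder into an apparently micromolar one, some hundredfold or more behind its N-terminally labelled twin. I shouldn't make a rule from what is known of one PBP3 peptide. Still, I can't assume that any label effect would cancel across three proteins.

I'll add the N-terminal conjugate and some unlabelled peptide to the order. Both tracers will go against the same PBP3 dilutions, and the unlabelled material will go to surface plasmon resonance, where I want good reference-subtracted fits and matching independent repeats. The methods differ, so I'll only worry about big discrepancies.

If the bare peptide is weak as well, I'll recommend dropping it. If it is far tighter than both tracers, I'll rework the label. Otherwise, I'll run PBP5 and PBP6 with the better tracer and report the selectivity as belonging to that conjugate.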